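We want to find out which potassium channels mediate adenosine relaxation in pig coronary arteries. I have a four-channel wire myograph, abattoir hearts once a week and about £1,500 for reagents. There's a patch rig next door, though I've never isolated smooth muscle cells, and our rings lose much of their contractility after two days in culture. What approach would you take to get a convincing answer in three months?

I'd use pharmacology on fresh rings, confirming each hit with a structurally unrelated blocker. Knockdown needs too long in culture, and learning cell isolation could consume your three months.

Use small LAD branches within 24 hours. Normalise, check with 60 mM KCl, preconstrict with U46619 to 50 to 70% of that response, and add adenosine cumulatively from 10 nM to 100 µM. Run one curve per ring, always including a vehicle ring.

- In weeks 1 to 3, compare intact and denuded rings, checking with bradykinin. Test adenosine against high potassium too, since lost relaxation supports potassium channel involvement.
- In weeks 4 to 8, preincubate for 30 minutes with 1 mM 4-aminopyridine (Kv), 10 µM XE991 (Kv7), 3 µM glibenclamide (KATP), 1 mM TEA (mainly BK) or 30 µM barium (Kir).
- In weeks 9 to 12, confirm hits, using linopirdine for Kv7 (though it is related to XE991), PNU-37883A for KATP or iberiotoxin for BK. Combine blockers too, because channels can compensate for each other.

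Aim for six hearts per comparison, counting hearts as n. Match preconstriction carefully, since glibenclamide antagonises U46619, and use nitroprusside to check for generally impaired relaxation.

XE991 at 10 µM may only partly block channels containing Kv7.5. This isn't settled, so before ruling out Kv7, check that it prevents relaxation to the opener retigabine (10 µM). Relaxation that persists but shrinks with more XE991 suggests incomplete block, though higher doses are less selective.

Buy iberiotoxin only if TEA works, as it will strain your budget. If one channel stands out early, ask your neighbours to collaborate on a focused patch experiment.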